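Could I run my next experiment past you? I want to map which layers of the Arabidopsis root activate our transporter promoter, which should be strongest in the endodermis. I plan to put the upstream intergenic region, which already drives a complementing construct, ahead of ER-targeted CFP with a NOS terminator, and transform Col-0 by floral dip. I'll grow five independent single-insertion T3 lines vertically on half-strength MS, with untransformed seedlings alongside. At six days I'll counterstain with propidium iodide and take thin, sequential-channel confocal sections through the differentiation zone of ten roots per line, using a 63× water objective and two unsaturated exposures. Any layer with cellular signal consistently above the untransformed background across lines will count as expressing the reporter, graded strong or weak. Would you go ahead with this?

Your map depends on the signal staying in the cells that make it, so I considered movement first. Free CFP, at about 27 kDa, can pass through root plasmodesmata, but ER targeting largely prevents that. The protein may persist for roughly a day, while cells cross the elongation zone within hours, so some fluorescence could reflect slightly earlier promoter activity. That is compatible with identifying which layers express the reporter.

Next comes optical separation. The root is roughly 120 micrometers across, putting the endodermis about 30 to 40 micrometers deep, comfortably within reach of a water objective. Cells are several to twenty micrometers wide, against optical sections of around one micrometer. Vacuoles press the ER against shared walls, but perinuclear rings and cell outlines should show which neighbor owns the signal. Cyan light does weaken with depth, although probably too little to erase a strong versus weak distinction. Two unsaturated exposures help capture faint layers without clipping the bright endodermis.

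Propidium iodide will be stopped by the Casparian strip in the differentiated root, leaving the stele poorly outlined. It still marks the epidermis, cortex and outer endodermal boundary, so the endodermis remains identifiable and the pericycle can be placed just inside it. Lignified xylem and Casparian strips can fluoresce in the cyan channel, but your untransformed seedlings will show the same background, and you require cellular signal. Sequential acquisition limits bleed-through from the counterstain.

The construct could also mislead through insertion effects or missing regulatory sequence. Agreement across five independent single-insertion lines makes the former unlikely. Complementation suggests that the upstream region drives expression where it is needed, and although it cannot prove an exact match to the native gene, your question concerns this promoter's activity.

I would go ahead as planned. I am fairly confident that these risks are too small to distort a coarse map of reporter expression by layer in the differentiation zone of six-day-old roots under these growth conditions.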